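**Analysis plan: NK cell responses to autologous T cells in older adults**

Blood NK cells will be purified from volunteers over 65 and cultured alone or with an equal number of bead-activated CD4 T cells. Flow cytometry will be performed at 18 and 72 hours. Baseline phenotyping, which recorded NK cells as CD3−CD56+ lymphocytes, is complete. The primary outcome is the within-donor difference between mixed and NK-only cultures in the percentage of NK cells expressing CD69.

**Population definition.** Cultured NK cells will be identified by a dye applied before mixing. The baseline gate remains valid for the baseline samples, but exposure to activated T cells can leave a sizeable minority of NK cells CD3-positive and, by three days, the majority CD4-dim. Excluding these markers would selectively remove real NK cells from one arm, probably including its strongest responders. CD56 alone would admit some T cells.

**Preparation.** Purity will be documented first, as residual T cells would carry the label. NK cells will receive 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and thorough washing. The concentration will be reduced if viability or spillover requires it. Each batch will be divided between both arms. Controls will comprise unlabelled T cells alone and unlabelled NK cells for dye effects.

**Acquisition.** Cells will be dissociated with EDTA and pipetting, then stained for viability, CD56, CD3, CD4 and CD69. No antibody will occupy the FITC channel.

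**Primary analysis.** Every denominator will consist of live CFSE-positive singlets, with the threshold between labelled and unlabelled populations. CD56 will be confirmed. Neither CD3 positivity nor dim CD4 will be grounds for exclusion.

**Quality control.** The final gate must be nearly empty in T-only samples, and the dye must remain distinguishable at 72 hours despite any division. Labelled CD3-positive events will be reviewed for single-cell scatter and CD4 well below T cell levels. Full brightness with increased pulse width will flag likely conjugates.

**Sensitivity analysis.** Supporting evidence is limited to a few donors, the activation bias is inferred, and overnight losses are uncertain. We will therefore report, by donor and time, the fraction f of labelled cells failing a CD3−CD4− gate. With P denoting percent CD69-positive, that gate's error will be calculated as f × [P(retained) − P(excluded)].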